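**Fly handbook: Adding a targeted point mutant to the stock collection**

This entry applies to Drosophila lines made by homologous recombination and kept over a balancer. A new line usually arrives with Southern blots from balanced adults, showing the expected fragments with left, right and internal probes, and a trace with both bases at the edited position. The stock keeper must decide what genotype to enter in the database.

1. Enter the line provisionally as "mutation present." A tandem duplication larger than the probed fragments can keep a normal copy beside the mutant one. The balancer contributes normal sequence anyway, so the submitted data would look correct.

2. Cross to a deficiency that removes the whole assayed region, and collect offspring carrying neither balancer. This is the essential step, because it leaves the targeted chromosome as the only source of the locus.

3. Repeat the blot and sequencing on those flies. Record a replacement if the normal band and base have vanished, since a retained copy would still supply both.

4. If those flies die, run digital PCR on balanced adults with an assay recognising both versions, because dosage needs no surviving mutants. Calculate 2 × (stock target/reference) ÷ (wild-type target/reference). Two supports replacement, and three indicates an extra copy.

5. Hold abnormal lines for genome sequencing and expression analysis, since they may make normal protein. We have no reliable rate for these events, so test each independent line.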